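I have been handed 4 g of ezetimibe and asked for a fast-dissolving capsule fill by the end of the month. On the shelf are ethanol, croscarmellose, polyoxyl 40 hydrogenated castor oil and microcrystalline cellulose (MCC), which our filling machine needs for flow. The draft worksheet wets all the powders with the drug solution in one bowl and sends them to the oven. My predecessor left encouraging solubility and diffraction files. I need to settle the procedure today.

My main decision is when the MCC goes in. Drying it with the solution can leave ezetimibe releasing more slowly than a dry blend, however good the solubility and diffraction look. Holding it back could roughly double early release, whereas extra surfactant is unlikely to rescue a slow batch.

For each gram of drug, I will dissolve it with 0.5 g of surfactant in minimal ethanol and knead that into 2.5 g of croscarmellose alone. After a day at 40 °C, I will sieve to 0.3–0.85 mm. Then I will add dry MCC, probably about 10 g, until Carr's index, 100 × (tapped density − bulk density) / tapped density, is around 20% or less.

I should not assume this wins. Labs disagree, and drying onto MCC speeds some formulations. I will therefore also make a dry blend and a one-bowl batch with the same composition and sieve cut as mine. All three go into the paddle bath in triplicate, and I will choose by the amount dissolved at ten minutes.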